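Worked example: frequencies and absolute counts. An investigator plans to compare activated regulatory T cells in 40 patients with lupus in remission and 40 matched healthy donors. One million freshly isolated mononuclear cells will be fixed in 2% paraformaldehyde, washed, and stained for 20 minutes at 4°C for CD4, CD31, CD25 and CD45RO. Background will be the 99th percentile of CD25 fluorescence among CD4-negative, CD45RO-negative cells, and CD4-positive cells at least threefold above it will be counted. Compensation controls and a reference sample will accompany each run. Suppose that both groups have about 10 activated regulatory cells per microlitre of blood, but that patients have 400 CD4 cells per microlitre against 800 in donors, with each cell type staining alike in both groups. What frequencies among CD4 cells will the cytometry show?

I'll set the numerators beside the denominators first. Ten cells among 400 is 2.5%, and ten among 800 is 1.25%. Taking a million mononuclear cells from everyone fixes how many are stained, but leaves the proportions within the CD4 population unchanged. If roughly a quarter to a half are CD4 T cells, each tube holds around 6,000 target cells before losses, which is plenty. Titrated antibody should be in excess in both groups, so a twofold difference in CD4 numbers shouldn't exhaust it.

Next I wonder about activated conventional T cells, which also carry CD25. Most express it at intermediate levels, and a cutoff three times above the 99th percentile of background selects the bright end, where regulatory cells dominate. To create a twofold difference by themselves, contaminants would have to add about five cells per microlitre in patients alone, half as many as the true population. That seems unlikely in remission with each cell type staining alike. If, for illustration, 0.2% of CD4 cells leaked into the gate in both groups, I'd see about 2.7% and 1.45%, which is much the same result.

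Could the gate itself move? Fixing before staining can weaken epitopes, but it would do so in both groups. The background population could contain different proportions of CD25-positive B cells, nudging its 99th percentile. However, it is mostly CD25-negative or dim cells, and I see no reason here for a shift large enough to halve the count in one group.

I therefore expect about 2.5% of CD4 cells in patients and 1.25% in donors. The doubled frequency is a correct measurement, but it comes entirely from patients having fewer other CD4 cells, with no expansion of activated regulatory cells. I'd report it alongside absolute counts, obtained by multiplying each frequency by that person's whole-blood CD4 count, which returns about 10 per microlitre in both groups.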